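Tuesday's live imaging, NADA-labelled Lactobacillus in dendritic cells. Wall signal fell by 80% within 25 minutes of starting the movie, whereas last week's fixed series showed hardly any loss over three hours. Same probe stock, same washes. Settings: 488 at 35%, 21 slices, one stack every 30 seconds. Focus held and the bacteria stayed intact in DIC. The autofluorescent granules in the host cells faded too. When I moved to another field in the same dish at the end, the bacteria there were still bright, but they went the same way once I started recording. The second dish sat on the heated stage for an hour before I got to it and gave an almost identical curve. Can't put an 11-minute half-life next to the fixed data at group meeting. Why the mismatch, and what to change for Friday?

This is photobleaching. The host granules faded too, unimaged fields stayed bright, and the second dish only began fading when you recorded. In 25 minutes, each field received about 1,050 scans, whereas each fixed sample was presumably imaged once. NADA also bleaches readily.

For Friday, I'd change the following:

- Take one stack every 15 minutes, which is plenty for a process lasting hours.
- Drop to 7 to 9 slices around the bacteria, giving roughly 100 scans over three hours.
- Start the 488 at 2 to 5%, recovering signal with more gain and a wider pinhole or camera binning. Find and focus in DIC.
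- Image a few fields only at the start and end to check for remaining bleaching.

Before the real run, take all 13 stacks back to back on a spare field. If it loses less than about 5 to 10%, go ahead. Otherwise, use a fresh field for each time point, or try a clickable D-amino acid with a more stable dye in a fixed series.

For group meeting, show the fixed data as your current result and drop the 11-minute half-life, which reflects the illumination. If you saved the later movies, compare their first frames against time since infection, as these give you a rough live check with almost no bleaching.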